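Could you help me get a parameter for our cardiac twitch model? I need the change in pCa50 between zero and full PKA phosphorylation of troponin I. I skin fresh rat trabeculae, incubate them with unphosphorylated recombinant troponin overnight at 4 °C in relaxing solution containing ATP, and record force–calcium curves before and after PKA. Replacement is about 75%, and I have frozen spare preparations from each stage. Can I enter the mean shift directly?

First establish whether your starting curves represent zero. Such an exchange can leave nearly one phosphate per troponin I, probably because retained kinases work even in the cold. One phosphate already lowers calcium sensitivity, so your model could underestimate the full response.

Blot your spares using Phos-tag and calculate (1P + 2 × 2P)/(0P + 1P + 2P) from the zero-, one- and two-phosphate bands. Unless the pre-PKA value is below 0.1, collect new curves as follows.

After exchange, wash three times in rigor buffer to remove ATP, then three times in EGTA-free rigor buffer with 1 mM MnCl₂. Add lambda phosphatase at 3,000 units/mL for one hour at room temperature. Give three ten-minute washes in relaxing solution, set sarcomere length and measure promptly, then apply PKA. Treating before exchange would let phosphate return overnight.

Fit the paired shifts, verifying both endpoints and a time-matched control without PKA by blot. Both enzymes also act on myosin-binding protein C, so your parameter may include more than troponin I.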